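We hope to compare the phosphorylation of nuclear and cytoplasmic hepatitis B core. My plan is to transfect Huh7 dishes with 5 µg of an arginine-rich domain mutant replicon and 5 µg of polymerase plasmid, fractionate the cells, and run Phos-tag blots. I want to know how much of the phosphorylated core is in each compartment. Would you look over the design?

Your equal plasmid masses stand out. Excess polymerase reportedly lessens nuclear accumulation of such mutants in Huh7 cells, so it could shrink the very pool you want to analyze. Start below 1 µg per 5 µg of replicon, even if rescue is partial, and include dishes with empty vector replacing it. Fractionate wild type as well, matching dose, harvest time and antibody, because its core can also be nuclear, particularly early or when scarce. Check that total core is comparable. If polymerase still lowers the nuclear share, cut the dose before running your Phos-tag series.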